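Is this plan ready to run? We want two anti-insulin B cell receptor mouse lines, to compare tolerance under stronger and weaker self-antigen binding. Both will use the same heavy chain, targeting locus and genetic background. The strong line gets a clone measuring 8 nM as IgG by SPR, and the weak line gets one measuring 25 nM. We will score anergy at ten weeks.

**Best answer:** Your groups are defined by a property measured outside the setting where it will act. If moving into that setting affects the two members differently, a small gap can close or invert while the labels stay put.

Your gap is threefold, and the move is from soluble IgG to the B cell surface. Anti-insulin clones this close can reverse order, though how often and why are unknown. If yours do, you will read the relation between binding and anergy backwards.

SPR alone cannot tell you which is the stronger receptor, so hold the targeting. Express both as membrane immunoglobulin in B cells, alongside a nonbinder, and compare cells with equal anti-immunoglobulin Fab staining. Titrate mouse insulin from 0.1 nM to saturation, and measure how fast labeled insulin leaves in excess unlabeled competitor. Assign "strong" and "weak" from occupancy at physiological levels, supported by half-life, even if that contradicts SPR.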